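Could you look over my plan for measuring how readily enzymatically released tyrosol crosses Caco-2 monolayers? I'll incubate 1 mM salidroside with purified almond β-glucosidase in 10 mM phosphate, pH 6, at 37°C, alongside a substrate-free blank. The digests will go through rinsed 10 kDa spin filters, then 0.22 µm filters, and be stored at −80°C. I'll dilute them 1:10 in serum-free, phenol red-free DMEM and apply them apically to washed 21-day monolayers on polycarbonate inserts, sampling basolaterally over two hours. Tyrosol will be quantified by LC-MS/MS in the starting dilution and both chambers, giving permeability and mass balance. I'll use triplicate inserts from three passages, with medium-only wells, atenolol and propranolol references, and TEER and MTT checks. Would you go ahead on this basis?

Several things travel with tyrosol from the digest, and each could in principle distort its apparent permeability. Active β-glucosidase would keep releasing tyrosol during transport, but the almond enzyme has subunits of roughly 60 kDa or more and should be retained by a 10 kDa filter. Rinsing removes the membrane's glycerol, and the substrate-free blank would expose effects of any small contaminants from the enzyme preparation.

The remaining components are mild. Complete hydrolysis gives at most 100 µM each of tyrosol and glucose after dilution, and that glucose is negligible beside the millimolar amount in DMEM. The digest contributes only 1 mM phosphate, so the medium's bicarbonate should control pH, while the roughly 10% drop in osmolarity is generally tolerated. TEER, MTT and atenolol would reveal meaningful damage, and propranolol confirms that rapid transcellular passage can be measured.

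Incomplete digestion or losses on the filters would lower the dose, but permeability is calculated from the measured starting concentration. Leftover salidroside could be hydrolysed by the cells, although Caco-2 lactase activity is generally low and two hours allows little conversion. A substantial contribution would tend to push tyrosol recovery upward. The glucoside could also fragment in the ion source and mimic tyrosol, but ordinary chromatographic separation distinguishes the two.

Cells may convert some tyrosol to sulfate or glucuronide conjugates, which an assay for the parent would miss. Measuring both chambers would show this as a shortfall in recovery, and the result would still describe passage of intact tyrosol. Heavy binding to the inserts is unlikely for such a small, fairly polar phenol. Rapid passage could deplete the donor, but sampling over time allows the initial slope to be used.

The plan can go ahead as written. The risk of a misleading permeability value is low, because the enzyme is removed, the actual dose is measured and recovery is tracked. Confidence that it will answer the stated question is fairly high.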